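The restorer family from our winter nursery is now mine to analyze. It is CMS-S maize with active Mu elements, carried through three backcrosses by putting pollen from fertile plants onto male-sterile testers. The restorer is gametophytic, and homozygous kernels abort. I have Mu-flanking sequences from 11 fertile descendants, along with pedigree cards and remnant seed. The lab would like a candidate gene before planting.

The restorer went through pollen in S cytoplasm three times, and each passage also selected any newly arisen restorer. Since many loci can mutate to restore, some of my fertile plants may really lack the insertion I am after.

I will therefore begin with insertions present in nine or more plants. With independent exceptions at 5%, requiring all 11 would lose the gene about 43% of the time, from 1 − 0.95^11. Allowing one absence cuts that to 10%, and two cuts it below 2%. Evidence on the rate is thin, so this summer's larger families must check it.

The cards will show whether absences cluster in one branch, which I would treat as one possible mutation. Perfect matches go first, but near misses get primers too.

I will cross PCR-confirmed noncarriers to CMS-S heterozygotes for our restorer. Normal ears mean another restorer is responsible, while about half aborted kernels mean I should doubt the candidate. After that, I need recombinants to resolve linked insertions and independent alleles to establish the gene.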